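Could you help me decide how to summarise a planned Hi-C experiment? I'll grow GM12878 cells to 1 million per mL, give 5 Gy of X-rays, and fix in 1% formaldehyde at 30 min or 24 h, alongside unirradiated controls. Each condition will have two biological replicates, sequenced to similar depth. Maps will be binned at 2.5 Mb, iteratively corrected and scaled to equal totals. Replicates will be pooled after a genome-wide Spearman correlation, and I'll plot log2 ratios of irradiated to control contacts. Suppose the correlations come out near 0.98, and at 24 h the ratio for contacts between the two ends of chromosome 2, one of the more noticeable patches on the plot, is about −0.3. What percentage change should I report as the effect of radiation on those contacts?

A log2 ratio of −0.3 means 0.81 times the control, but consider what the cells experience before that number is produced. At 1 million per mL, GM12878 cells are near the top of their usual growth range. Within minutes of irradiation they activate ATM, and over the following hours p53 rises, many arrest in G1 or G2, and some begin apoptosis. Meanwhile, controls left for a day keep dividing and exhaust their medium, while controls fixed at the start miss that wait entirely. Either way, you fix different mixtures of cell states. Contacts between chromosome ends are sensitive to mitotic condensation, subsequent expansion and random ligation from dying cells, so these differences could plausibly produce a shift of this size.

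The two ends also rarely meet, being about 240 Mb apart. If a pixel holds roughly 100 reads per condition, counting noise alone gives a standard deviation near 0.2 log2 units. Averaging over a patch reduces that, but does not remove culture or library differences, and you picked this patch because it stood out. A correlation of 0.98 offers little protection, since distance decay and the contrast between cis and trans contacts dominate it. Replicates could differ here by 0.3, and pooling would hide that.

I wouldn't report any percentage as the radiation effect yet. You can describe about 19% lower normalised contact frequency in the pooled map. Before attributing it, plot control against control and irradiated against irradiated, and check that both treated replicates shift beyond that background. Use time-matched sham controls at lower density, and measure viability and DNA content at fixation to distinguish refolding from a changed population.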